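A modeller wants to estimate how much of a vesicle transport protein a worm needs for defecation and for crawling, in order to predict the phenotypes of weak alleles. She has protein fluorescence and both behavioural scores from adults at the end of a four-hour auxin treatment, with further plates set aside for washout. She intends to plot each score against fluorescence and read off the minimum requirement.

That plot assumes that behaviour reflects the protein present at the same moment. Suppose instead, as a simple model, that behaviour i fails once protein has stayed below a level c(i) for a time d(i).

A normal score then has two explanations: protein exceeds c(i), or it has been below c(i) for less than d(i). Since delays can run to many hours, a four-hour sample cannot separate these, and may greatly underestimate the requirement. A weak allele, acting throughout life, would outlast any such delay.

It follows that d(i) must be measured first. Expose adults continuously for about 1 to 24 hours, matching ages at scoring, and subtract the time of protein loss from each behaviour's onset.

Next, follow protein and both behaviours through 48 hours of washout with same-age controls. Protein may linger between the two requirements, letting one behaviour recover while the other newly fails. Accept a level as sufficient only if function stays normal there for longer than d(i). This model is an approximation, so check it against an allele of known abundance.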